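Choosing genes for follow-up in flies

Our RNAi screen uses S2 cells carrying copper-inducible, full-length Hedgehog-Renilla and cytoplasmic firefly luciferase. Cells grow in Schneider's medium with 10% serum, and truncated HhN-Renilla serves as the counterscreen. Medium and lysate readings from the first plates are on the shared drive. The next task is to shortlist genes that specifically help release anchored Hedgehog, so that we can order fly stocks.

1. Retest candidates with added cholesterol before ordering. S2 cells cannot synthesize it, and serum may supply too little for overexpressed Hedgehog to cleave itself. A knockdown that reduces sterol supply could trap precursor, spare HhN and pass for a release defect.

2. Titrate water-dispersible cholesterol at 0, 0.5×, 1× and 2×. From signalling-domain blots of lysates, calculate f = processed/(processed + precursor). Adopt the lowest well-tolerated dose on the plateau. Test carrier alone, since it could alter release.

3. Supplement both reporter lines for five days before induction and throughout expression, because each new precursor needs cholesterol. Relieving a shortage should raise full-length cleavage and secretion without raising HhN secretion.

4. Record dose, f and R = medium activity/lysate activity for each candidate, checking firefly for cell health. Precursor inflates the denominator, so also compare R/f. This assumes that both forms are equally bright and only processed protein leaves.

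5. Prioritize genes that lower release while processing remains intact. Interpret the counterscreen cautiously, because HhN traffics differently and is more sensitive to COPII depletion.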